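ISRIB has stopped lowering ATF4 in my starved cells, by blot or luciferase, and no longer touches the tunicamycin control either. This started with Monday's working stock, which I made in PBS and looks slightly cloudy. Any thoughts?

Your ISRIB has almost certainly precipitated. It is very poorly soluble in water, so a PBS working stock delivers far less than you intended, which explains both the cloudiness and the failed tunicamycin control. Discard that tube, since filtering would only remove the drug.

1. Check that your DMSO master stock is clear, warming it to 37°C and vortexing if necessary. If in doubt, dissolve fresh powder at 2 to 5 mM in anhydrous DMSO.
2. Make a 200 µM working stock, also in DMSO, and freeze single-use aliquots at minus 20°C.
3. Dilute it 1:1000 into warm medium just before use and mix immediately. That gives 200 nM ISRIB and 0.1% DMSO, which you should match in the vehicle wells.
4. Before repeating the starvation, run a small luciferase plate with untreated cells, tunicamycin alone, and tunicamycin plus 20 or 200 nM ISRIB for your usual time. The higher dose should remove most of the induction.

If it still fails, replace the master stock with new powder. Should inhibition return only partly, lower the tunicamycin dose, because ISRIB loses effect under very strong stress. Repeat any ISRIB comparisons made since Monday, as the dose those cells received is unknown.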